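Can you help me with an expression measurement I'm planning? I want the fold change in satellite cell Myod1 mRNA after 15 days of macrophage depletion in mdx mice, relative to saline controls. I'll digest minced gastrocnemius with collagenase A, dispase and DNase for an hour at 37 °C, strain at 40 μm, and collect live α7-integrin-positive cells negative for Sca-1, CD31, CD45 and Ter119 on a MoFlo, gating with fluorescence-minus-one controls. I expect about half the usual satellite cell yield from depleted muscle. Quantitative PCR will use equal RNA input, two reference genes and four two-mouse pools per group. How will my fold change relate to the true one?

The detail that stands out is the halved satellite cell yield. If the same number of unwanted cells slips through the gate in both groups, they will make up about twice the share of the depleted sample. The likely strays, such as fibro-adipogenic progenitors, leukocytes and smooth muscle cells, contribute reference gene RNA but essentially no Myod1, so they would pull your fold change downward.

The size of that pull is small. Suppose, as a rough illustration, that your control sort is 95% pure. Halving the satellite cells while keeping the contaminants constant gives about 90% purity. With similar RNA content per cell, your measured fold change would be about 0.95 times the true one, so a real doubling would read as 1.9. Even starting from 90% purity, the factor is about 0.91. These shifts are less than 0.15 of a PCR cycle, below the usual variation between biological replicates. To create a false twofold decrease, about half of the depleted sample would have to be the wrong cells. That is implausible with positive selection for α7-integrin, exclusion of the main contaminating lineages, and gates set on fluorescence-minus-one controls.

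The lower yield does not itself reduce the Myod1 reading, because you load equal RNA and normalise to two reference genes. Both groups also go through the same digestion and sort.

Your fold change should therefore be a good estimate of the true change in the sorted satellite cell population, with sampling variation as the main uncertainty. Calculate each pool's ΔCt against the mean Ct of the two reference genes, compare the groups on that scale with n = 4 pools each, and report 2^(−ΔΔCt) with its confidence interval, assuming near-100% amplification efficiency.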